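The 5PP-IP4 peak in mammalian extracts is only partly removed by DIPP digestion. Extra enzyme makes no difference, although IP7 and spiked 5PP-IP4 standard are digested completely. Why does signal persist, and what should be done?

The remaining signal is almost certainly a different compound eluting with 5PP-IP4. On SAX, this peak can be mostly real 5PP-IP4 yet leave a remnant even in cells with no IP6K activity. The remnant is unidentified, but may be a minor IP5 isomer, which would have no diphosphate for DIPP to cleave. Complete digestion of IP7 and the spike already rules out weak enzyme or inhibition by the extract.

The other cause worth considering is the tail of the main IP5 peak, since a tiny fraction of that pool can rival PP-IP4. Look at the digested trace: a distinct peak suggests another compound, while a smooth slope suggests tailing. For tailing, use a sloping local baseline, load less extract, and replace the guard or column if the standards have broadened too.

In either case, measure 5PP-IP4 as the DIPP-sensitive part of the peak. Split each extract, incubate the halves with and without enzyme, and subtract the counts in identical windows after correcting for recovery. Total soluble counts work well for that correction because digestion leaves tritium on the inositol ring. Do this for every condition, as the resistant component may itself change with treatment, and count for long enough that the difference is well above counting error.

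To try separating the components, flatten the gradient between IP5 and IP6 and collect 0.25 to 0.5 minute fractions. Use digested extract with and without standard, added after removing the enzyme, to see when you have succeeded. I(2,3,4,5,6)P5 or its enantiomer I(1,2,4,5,6)P5 forms a separate, earlier peak. Keep it out of your window, since it also resists DIPP and can rise after IP6K loss, masking the fall in 5PP-IP4. If you need independent confirmation, heat an aliquot in 1 M HCl at 100°C for about 20 minutes alongside the standard. Diphosphates hydrolyze while IP5 largely survives, although phosphate migration can alter the isomer pattern. Persistence in matched cells lacking every expressed IP6K, with IP7 and IP8 undetectable, is cleaner evidence. Naming the remnant requires authentic standards, so report it as unidentified until then.

It is also worth revisiting earlier results based on the whole peak. They will overestimate 5PP-IP4 and, if the contaminant is constant, understate its fold changes.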